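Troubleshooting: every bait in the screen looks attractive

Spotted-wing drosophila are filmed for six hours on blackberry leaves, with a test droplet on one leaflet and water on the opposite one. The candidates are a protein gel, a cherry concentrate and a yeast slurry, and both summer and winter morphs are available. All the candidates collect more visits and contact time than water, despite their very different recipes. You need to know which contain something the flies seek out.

The usual approach treats any excess over water as attraction to ingredients, but that also credits the bait for being a moist, visible object. Plain agar can draw several times as many visits as water, sometimes rivalling real bait. Small water droplets can also vanish within about an hour or so, although preventing this may not close the gap. Rerun the screen with a lasting, non-nutritive blank.

1. Heat agar in water until dissolved, adding no sugar, dye or preservative. Start at 1–2%, an unvalidated range, and use a fly-free pilot to find a concentration that stays raised and bait-sized for six hours.
2. Dispense it warm at the bait's volume, without scalding the leaf, and let it set.
3. Offer two droplets per arena on opposite leaflets. Randomise sides, supply drinking water elsewhere and test the morphs separately.
4. Most importantly, put every bait directly against agar, and run agar against water to measure the blank's own effect. Also pair the baits with each other. Consider an extra water pairing for any bait that dries quickly.
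5. Note drying times and keep scoring those spots, since flies feed on residue.
6. Use a paired test for visits, with arenas as replicates, and model contact time separately as arrestment. Give bait-to-agar ratios with confidence intervals.
7. Keep pairings separate. Agar may be busy beside water and nearly ignored beside food, so never pool blanks or chain ratios.
8. Repeat the analysis using only the time before drying.

If agar beats water and a bait fails to beat agar, you have not shown that its ingredients add attraction. It may still stimulate feeding, and a nonsignificant difference is not equivalence.

This advice rests on one laboratory strain. How much water inflates bait scores is uncertain, as is why flies visit agar. Long-range attraction and field efficacy need their own tests.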